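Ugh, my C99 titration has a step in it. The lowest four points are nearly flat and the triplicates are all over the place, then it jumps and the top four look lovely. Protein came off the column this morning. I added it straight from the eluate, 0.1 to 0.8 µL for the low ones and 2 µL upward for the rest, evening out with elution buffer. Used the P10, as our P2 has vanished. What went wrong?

It's almost certainly the pipetting. A P10 is unreliable below about 1 µL, and your step falls just where the volumes become manageable. The low reactions probably received erratic amounts of C99, sometimes almost none.

For the rerun:

1. Make a dilution series in elution buffer, including its detergent, using low-binding tubes and transfers of at least 5 µL.
2. Add the same volume to every reaction, matching your previous largest addition so the buffer contribution stays unchanged.
3. Dispense into the liquid with a fresh tip, mix and spin briefly.

For a quick check, compare 2 µL of a 1:10 dilution with 0.2 µL of neat eluate, buffer matched and in triplicate. If the diluted set is tight and on trend, you've found it.

If it remains low or scattered, C99 may be sticking to plastic, so dilute just before use and try 0.1 mg/mL BSA. If the replicates tighten but the low points stay flat, compare them with your blanks and standards. You may be below the detection limit and need more enzyme or a longer incubation within the linear range.

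Your protein is fresh and active, so it's probably fine. Keep it on ice and repeat the whole curve together today. Snap-freeze the rest in single-use aliquots for activity checks at saturation. If you read Aβ with Alpha beads, frozen C99 may itself cause steps or scatter at the low end, probably through aggregation, so check that low-substrate reactions dilute proportionally before using it for curves.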